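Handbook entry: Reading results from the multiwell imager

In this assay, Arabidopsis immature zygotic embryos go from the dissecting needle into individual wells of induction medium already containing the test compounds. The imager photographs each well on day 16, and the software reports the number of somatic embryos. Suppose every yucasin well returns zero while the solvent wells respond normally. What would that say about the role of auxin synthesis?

That result is inconclusive until you know whether the tissue lived. Immediate plating on yucasin is known to kill all explants in Columbia bent-cotyledon cultures on B5, whereas a first day without the drug leaves enough alive to assay.

1. Inspect the wells for living, growing tissue. The software gives a dead explant the same zero as a healthy one without embryos.
2. If the treated explants are growing, report reduced embryo formation. If they are dead or you cannot tell, repeat the run, because the count has not tested the pathway.
3. Assign one batch to immediate yucasin, yucasin after one day on plain induction medium, and matched solvent. Early exposure is the probable killer, and comparing start times at one dose tests this in your wells.
4. Transfer every explant to a fresh well on day 1, so that handling is equal.
5. Log survival on days 7 and 16, so that each count can be interpreted.
6. Act on the pattern of losses. If everything dies, check handling, medium and solvent. If both yucasin sets die, reduce the dose or replace the stock. If nothing dies, keep direct plating. If only the immediate set dies, make the one-day preculture standard.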